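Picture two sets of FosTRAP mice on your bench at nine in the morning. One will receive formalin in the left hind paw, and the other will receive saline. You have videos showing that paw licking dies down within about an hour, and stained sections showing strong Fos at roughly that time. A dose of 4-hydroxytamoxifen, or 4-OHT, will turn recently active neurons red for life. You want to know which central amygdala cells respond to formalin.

Counts from this region contain two responses with different lifetimes. Being held and pricked produces a short one. Formalin produces one that outlasts the licking and continues as sensitization develops.

Your videos and sections tempt you to give 4-OHT at ten. But the CreER made after handling lingers, and the drug works for hours, so you would mark both populations forever. Can the saline group rescue you? It tells you that unwanted cells are there, but it cannot tell you which ones they are.

So wait until two in the afternoon. Expect saline to raise labeling even with a two-hour delay, but to be near baseline by five, when formalin is still driving activity.

The evidence for that exact interval is preliminary. In your own lab, try both injections at both delays, and include animals given 4-OHT alone. Pick the time when saline resembles those animals and formalin stands well above them, even if you label fewer cells. You may lose neurons active only during acute pain, so dose earlier if those are your subject.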